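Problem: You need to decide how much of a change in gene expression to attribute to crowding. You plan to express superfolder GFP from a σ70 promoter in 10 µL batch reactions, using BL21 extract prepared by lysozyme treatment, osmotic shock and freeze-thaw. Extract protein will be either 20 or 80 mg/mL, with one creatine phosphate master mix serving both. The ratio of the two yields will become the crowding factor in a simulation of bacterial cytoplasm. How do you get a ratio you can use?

Adjust the nucleoside triphosphates (NTPs) for each extract level before taking the ratio. At standard NTP levels, the dense reaction makes about 80% less protein than the dilute one, and your simulation would assign that whole loss to crowding. Much of it is recoverable, since the best NTP concentration climbs with the amount of extract. The best bet is that dense extract burns through nucleotides and leaves too little adenine nucleotide for energy regeneration. A lesser suspicion is that added NTPs mop up surplus magnesium.

1. Confirm that 20 and 80 mg/mL describe protein in the finished reaction, without counting RNA.
2. Prepare a shared base that gives 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and 14 mM magnesium acetate. Add NTPs separately.
3. Give the dilute reaction 1× NTP, meaning 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Higher levels inhibit it, so enriching the whole master mix would distort the ratio too.
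4. Give the dense reaction 2× NTP, which roughly triples its yield. Going to 3× brings no further gain.
5. Keep a dense 1× reaction for reference, and add another with less magnesium. That is a reasonable first try at learning whether magnesium alone can restore output.
6. Run unboiled samples on SDS-PAGE and compare the fluorescent GFP band with purified standards. Dense extract has strong fluorescence of its own, which would inflate a raw reading of the whole reaction.
7. Divide the dense 2× yield by the dilute 1× yield. Expect the adjusted dense reaction to do little or no better than the dilute one.

Carry this adjusted ratio into the simulation, recording both NTP levels and labeling it as the overall effect of extract concentration. Do not use the shared-mix ratio as a crowding factor.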